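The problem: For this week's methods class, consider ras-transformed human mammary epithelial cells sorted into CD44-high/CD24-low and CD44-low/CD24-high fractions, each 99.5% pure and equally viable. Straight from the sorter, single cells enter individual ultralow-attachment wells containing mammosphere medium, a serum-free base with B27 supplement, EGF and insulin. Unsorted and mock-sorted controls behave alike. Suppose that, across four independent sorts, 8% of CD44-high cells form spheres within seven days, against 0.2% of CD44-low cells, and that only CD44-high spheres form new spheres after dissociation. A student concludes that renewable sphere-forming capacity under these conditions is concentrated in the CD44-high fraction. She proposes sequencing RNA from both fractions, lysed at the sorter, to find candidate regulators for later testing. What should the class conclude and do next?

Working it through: The figure of 8% counts wells in which a deposited cell survived without attachment and divided enough to be scored by day seven. The question is whether that count could differ fortyfold between fractions without a real difference in sphere-forming capacity.

Stickier cells can clump into apparent spheres, but these cells were plated singly, and occasional doublets are a poor explanation for so large a gap. Sorting might injure one fraction more, but viability is equal and mock-sorted cells behave like unsorted ones. An unlucky preparation is hardly credible across four independent sorts. Impurity does not help either: if all the 0.5% contaminants in the CD44-low fraction were CD44-high, they would give spheres in 0.04% of wells. That could explain some of the 0.2%, and removing them would only widen the difference.

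A sphere might also reflect a brief burst of division with no renewal. Dissociation and replating address this directly, and only the CD44-high spheres pass. Alternatively, CD44-low cells might die more readily in suspension or need a growth factor that this medium lacks. That would matter for a claim about stem cells in tissue or tumour initiation. The student, however, claims only renewable sphere formation under these conditions, and surviving and growing in this medium are part of that capacity.

The sequencing counts will reflect RNA present at the sorter, which is the same moment at which cells entered the assay. She will therefore compare the starting states whose outcomes she measured, without a week of culture intervening. Since 92% of CD44-high cells form no sphere, a transcript confined to the founders could be diluted, and many differences will merely accompany the surface phenotype. This limits how complete and specific the list can be, but she is seeking candidates for later testing, and a fortyfold enrichment is a sound place to look.

The class can accept her conclusion as worded with high confidence, and she should go ahead and sequence both fractions as proposed.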